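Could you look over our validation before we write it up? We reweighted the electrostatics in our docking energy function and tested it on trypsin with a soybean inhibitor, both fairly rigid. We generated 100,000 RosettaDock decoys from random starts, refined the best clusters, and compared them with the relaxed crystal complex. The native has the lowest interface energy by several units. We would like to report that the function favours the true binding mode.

Generate new competitors by replica exchange before claiming that. Short random-start searches stay near their initial placements, so deeper false funnels can go unvisited while your native starts inside its own. Polishing clusters cannot reveal them.

Run four independent, low-resolution rigid-body simulations, each with three temperatures spanning mostly bound to mostly unbound. Discard the hottest level and interchain scores above +10, then refine everything else exactly like the native. Plot interface energy against interface RMSD. Pass provisionally only if replicas repeatedly bind and unbind, simulations agree, and the native basin stays clearly lowest.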